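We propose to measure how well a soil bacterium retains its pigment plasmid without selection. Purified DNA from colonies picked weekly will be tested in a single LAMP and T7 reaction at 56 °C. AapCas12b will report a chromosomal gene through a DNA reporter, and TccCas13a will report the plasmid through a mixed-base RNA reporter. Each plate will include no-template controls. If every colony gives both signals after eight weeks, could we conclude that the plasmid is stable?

This inference assigns each signal to one enzyme, although both enzymes share a vessel and one is active in every sample. Should an ever-active enzyme also process its neighbour's substrate, the second readout may never go negative, whatever the sample contains.

Every colony has the chromosomal gene and will activate AapCas12b. That enzyme can cleave RNA reporters, including the mixed-base type proposed. Colonies that have lost the plasmid could therefore give both signals, and even complete loss could pass for perfect retention. The no-template controls cannot exclude this, because Cas12b is dormant in them. The evidence is divided, since these enzymes have also been combined without reported interference, but the conclusion needs a direct check.

Please begin with abundant DNA from a plasmid-free strain in the complete mixture. An RNA channel at baseline would support your reading. A signal that requires the chromosomal target and persists without Cas13a would mean that TccCas13a should be limited to an internal control. In that event, detect the plasmid with HheCas13a and 1 µM poly(U), which AapCas12b spares. Screen primers and guides to verify a usable one-pot signal, and repeat the plasmid-free test before starting the passages.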